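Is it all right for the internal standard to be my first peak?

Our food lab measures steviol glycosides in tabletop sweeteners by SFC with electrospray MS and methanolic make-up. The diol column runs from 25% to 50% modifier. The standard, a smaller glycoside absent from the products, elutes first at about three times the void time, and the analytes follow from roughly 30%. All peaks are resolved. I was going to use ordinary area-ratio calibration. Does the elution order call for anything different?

No, ordinary calibration is appropriate. An early standard is a risk when it leaves the column in nearly pure CO2, as it can in a gradient beginning at around 2% modifier. The electrospray may pulse under those conditions, making the standard's area, and hence every ratio, erratic. One would then raise the start to a few points below where the first analyte elutes.

Your run never drops below 25% modifier, so even the first peak reaches the source with plenty of organic solvent. Being first does no harm in itself. Your standard is also well clear of the front and absent from the samples, so there is no reason to change either it or the gradient.

Add an equal amount to all calibrators and samples, fit the glycoside-to-standard area ratio against concentration for each analyte, and read off the unknowns, correcting for dilution and sample mass. Include your normal blanks, repeat injections and spiked controls, and report the batch if they meet your usual limits.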